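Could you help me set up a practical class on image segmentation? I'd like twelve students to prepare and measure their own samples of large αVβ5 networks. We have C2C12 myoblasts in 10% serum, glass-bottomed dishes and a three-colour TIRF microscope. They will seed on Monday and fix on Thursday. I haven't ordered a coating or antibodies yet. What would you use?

Your class needs cells to finish building something by a fixed day. In that position it is tempting to order the receptor's best-known ligand, but a list of binding partners says nothing about building speed. For αVβ5 you would end up with vitronectin, on which large networks need about ten days. Your students would find mainly focal adhesions and might learn to call those networks.

Order rat-tail collagen I and use it in fibrillar form, which gives networks in one to three days. Why it works is unknown, so keep the serum and don't substitute a dilute acidic coating. On ice, combine eight parts of 3–4 mg/mL collagen, one of 10× DMEM and one of 10× reconstitution buffer, aiming for pH 7.4. Spread very thinly and set for 30 minutes at 37 °C in 5% CO₂. Rehearse beside vitronectin, since the timing comes from example images.

Use your three colours for αV, stonin1 and clathrin. Have students outline interconnected regions containing the first two, and only then measure clathrin inside them, because it covers a minority of each network.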